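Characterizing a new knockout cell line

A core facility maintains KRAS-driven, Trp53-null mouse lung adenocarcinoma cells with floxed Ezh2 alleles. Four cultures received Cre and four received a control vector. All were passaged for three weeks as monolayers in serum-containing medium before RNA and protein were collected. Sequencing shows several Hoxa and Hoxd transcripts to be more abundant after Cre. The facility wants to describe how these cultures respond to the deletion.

This is ordinary Polycomb derepression, and the Hox increase is a reasonable positive control. That expectation becomes misleading in tumoroids and tumors of this model, where Hox genes stay off after deletion, probably because their promoters hold on to H3K27me3. The facility's cells were grown as monolayers, the condition in which Hox genes do respond, and the question concerns those same cultures. A standard analysis is therefore appropriate.

1. Check library quality and sample identity. Replicates should resemble one another, and coverage of the floxed exons should drop in the Cre samples.

2. Blot the lysates for EZH2 and H3K27me3, using total H3 as the histone loading control. As with any knockout, the protein measurement provides direct confirmation, and downstream transcripts provide support.

3. Filter out genes with negligible counts, using a rule that retains genes expressed in only one group. Requiring at least ten reads in at least four samples suits this design.

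4. Fit a count model with DESeq2 or edgeR, comparing Cre with vector and including batch if needed. Apply thresholds chosen beforehand, such as an FDR below 0.05 and a log fold change above 0.5 for induction.

5. Plot normalized Hox counts for every replicate to show that the increase is consistent and rests on substantial expression.

6. Test the ranked gene list for enrichment of established Polycomb targets. Enrichment among the induced genes supports the expected loss of repression, although it does not make every induced gene a direct target.

7. Report the results with the medium, growth format and time since deletion.

If these routine checks pass, the facility can state that Ezh2 deletion derepresses Hox genes in these cultures. No additional culture system is needed to support that conclusion.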